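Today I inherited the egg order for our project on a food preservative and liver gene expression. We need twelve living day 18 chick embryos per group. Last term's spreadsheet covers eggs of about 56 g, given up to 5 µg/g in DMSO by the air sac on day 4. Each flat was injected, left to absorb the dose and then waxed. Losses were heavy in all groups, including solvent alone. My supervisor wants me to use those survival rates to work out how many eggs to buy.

I could divide twelve by the old survival fraction, but I might be budgeting for avoidable deaths. Eggs in flats stand upright, and a wait of only minutes in that position after dosing is said to cost embryos. Presumably they ride at the top of the yolk, just below the pool of DMSO. Buying extra eggs would leave that problem in place.

The real change is that every egg must be closed and lying flat before the next is started. My procedure will be as follows.

1. I will incubate the eggs on their sides at 37.5°C and 60% humidity, and set up a matching bench rack.
2. After candling and marking air sacs, I will allocate viable eggs randomly and interleave the groups.
3. I will melt paraffin, write labels and mix solutions beforehand. Multiplying 5 µg/g by 56 g and dividing by 20 µl gives 14 µg/µl for the highest dose.
4. Taking a single egg, I will disinfect and drill its blunt end, then release 20 µl onto the unbroken inner membrane.
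5. I will wax it and lay it down in seconds, leaving the record until afterwards.
6. The eggs will stay horizontal, in random incubator places, with turning every six hours.

There is no controlled evidence for how much this helps, so a small run of vehicle and uninjected eggs comes first. If candling shows vehicle deaths far beyond a tenth, I will look for delays and torn membranes, then try less volume.

Then I can calculate the order. At 90% survival, twelve divided by 0.9 rounds up to fourteen viable eggs per group, plus allowances for infertility, chance and deaths from the preservative. I will also add a few per dose for tissue analysis, because unchanged gene expression means little unless the compound arrived.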